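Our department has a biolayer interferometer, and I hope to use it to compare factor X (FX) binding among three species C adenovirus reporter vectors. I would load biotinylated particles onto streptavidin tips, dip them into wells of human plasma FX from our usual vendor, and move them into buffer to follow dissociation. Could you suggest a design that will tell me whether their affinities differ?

FX isolated from plasma can interfere with binding measurements on some immobilized adenovirus types, so filling every well from one stock doesn't ensure an even comparison. That observation comes from a brief account involving surface plasmon resonance and a single supplier. Whether it extends to your tips and vendor needs testing.

Set up two FX tubes. Add GGACK, which permanently inactivates factor Xa, to 125 µM in one, and add only its solvent to the other. Leave them on ice for 30 minutes. Dialyze each separately, and the vectors too, at 4°C into pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Determine FX by absorbance at 280 nm.

Run repeated binding cycles, starting with fresh tips for every pairing of tube and vector. The inhibitor may not help and might affect binding, so consistent but conflicting traces leave that affinity in doubt. Poor traces from both tubes mean checking residual protease, aggregates and the tips. Proceed if both are stable and alike. If only inhibited FX works well, adopt it for all three vectors.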